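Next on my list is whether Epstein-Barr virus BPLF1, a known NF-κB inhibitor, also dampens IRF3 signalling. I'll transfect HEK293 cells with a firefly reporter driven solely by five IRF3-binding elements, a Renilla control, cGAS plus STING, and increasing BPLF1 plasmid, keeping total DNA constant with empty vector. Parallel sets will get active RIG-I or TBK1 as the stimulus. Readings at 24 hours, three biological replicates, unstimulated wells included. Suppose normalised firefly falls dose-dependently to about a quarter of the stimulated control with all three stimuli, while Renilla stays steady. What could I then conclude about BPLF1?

Normalisation assumes that BPLF1 affects the two luciferases alike, apart from IRF3 signalling. Toxicity, poorer transfection or a general block to expression would have to be severe to remove three quarters of the firefly signal, and steady Renilla argues against all three. NF-κB inhibition would complicate a full interferon-β promoter, but this reporter contains only IRF3 elements.

One difference might not cancel. The stimuli are themselves expressed from plasmids, and if these use the NF-κB-responsive CMV promoter while Renilla uses another, BPLF1 could selectively reduce their expression. Explaining the result this way would require a substantial loss of each stimulus, probably severalfold. CMV expression in HEK293 cells is strong and supported by many other factors, so that is unlikely. Immunoblotting the same lysates would check it easily.

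The result would support the conclusion that overexpressed BPLF1 dose-dependently inhibits IRF3-driven transcription triggered through both the cGAS–STING and RIG-I pathways. Inhibition of the TBK1 response most simply places an action at or downstream of TBK1, without excluding additional upstream targets. It would not establish the direct target, a requirement for deubiquitinase activity, or an effect at the levels present during infection. A catalytically inactive mutant and a phospho-IRF3 blot are the natural next steps.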